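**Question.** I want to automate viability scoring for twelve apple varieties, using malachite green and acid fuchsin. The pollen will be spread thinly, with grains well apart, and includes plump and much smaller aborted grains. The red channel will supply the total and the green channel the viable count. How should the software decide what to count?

**Best answer.** Touching grains would be the usual headache, but your thin spreads take care of that. The harder part is asking software to recognise something by outline, since anything similarly shaped gets counted too. In bone grafts, round holes pass for fat cells even when they are probably just leftover gel.

In some grapevines, viable grains carry small stained blobs, probably extruded cytoplasm, that show only in green and inflate viability. Apple may or may not do this, so inspect raw images of every variety for them.

Measure aborted grains, viable grains and any blobs, then choose a minimum area per channel. Red should sit below the smallest aborted grain, and green just below the smallest viable grain of any variety. Validate each variety against hand counts, and score manually if blobs and viable grains overlap in size.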